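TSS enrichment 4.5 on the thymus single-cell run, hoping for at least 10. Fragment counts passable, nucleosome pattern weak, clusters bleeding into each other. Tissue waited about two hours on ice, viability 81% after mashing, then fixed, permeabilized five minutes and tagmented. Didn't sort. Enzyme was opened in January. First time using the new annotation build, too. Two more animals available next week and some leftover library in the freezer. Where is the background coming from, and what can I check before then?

My best bet is chromatin from dying thymocytes. They die readily, and at 81% viability without a sort, you fixed and tagmented plenty of dead cells. The annotation could lower the TSS score, but can't explain a weak nucleosome pattern.

Check these this week, in order:

- Rescore a good dataset with the new annotation, confirming that the assembly and chromosome names match. If it drops too, part of your shortfall is computational.
- Plot TSS enrichment against fragments per barcode. A good population beside a poor one suggests dead cells or ambient DNA, and stricter filtering may rescue the run. Uniformly poor cells point toward fixation or permeabilization.
- Run the leftover library on a Bioanalyzer. A clear ladder there suggests a sequencing or processing bias, while a smear implicates the prep. Deeper sequencing won't fix that.
- Try the enzyme in bulk ATAC on healthy cultured cells. It's the least likely cause, since weak Tn5 mainly costs fragments.

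Next week, process one animal immediately, dissociate gently, and sort Annexin V-negative, viability dye-negative singlets before fixing. Magnetic dead-cell removal will do if there's no sorter. Aim for over 90% viability, and compare one, three and five minutes of permeabilization in bulk, alongside an unfixed control. Hold the second animal for the single-cell run until you've seen those results. If only the control looks good, switch to fresh nuclei, provided you don't need mtDNA.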